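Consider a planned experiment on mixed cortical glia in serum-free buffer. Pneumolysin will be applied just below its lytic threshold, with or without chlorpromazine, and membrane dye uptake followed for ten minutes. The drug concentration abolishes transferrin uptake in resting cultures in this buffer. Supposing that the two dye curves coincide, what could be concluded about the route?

An inactive drug is the usual worry, but the transferrin result answers it. Less obvious is that cells already near their limit are being given a further burden. Two individually bearable treatments may jointly cause damage, and a signal arising from damage can replace the one that an inhibitor removes.

With glia, chlorpromazine inhibits the response to a low dose of pneumolysin, whereas at higher doses it worsens cytotoxicity and leaves uptake unreduced. Leakage and repair are possible, unproven sources of that signal, and a toxin-free transferrin test would reveal neither. Calling the route clathrin-independent could therefore be a false negative.

Coincident curves establish only that the drug did not reduce uptake at this dose. To go further, determine the fraction of propidium iodide-positive cells during the ten minutes with vehicle, each agent and the combination. Repeat over a descending toxin series. Interpret the curves where uptake is still stimulated, staining remains under roughly 5%, and chlorpromazine causes no additional permeabilization.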